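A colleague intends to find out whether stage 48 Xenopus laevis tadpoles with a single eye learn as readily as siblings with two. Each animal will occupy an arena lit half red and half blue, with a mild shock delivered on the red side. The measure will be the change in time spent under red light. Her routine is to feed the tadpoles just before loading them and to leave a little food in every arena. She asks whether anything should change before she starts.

The feeding deserves a moment's thought, because vision assays at this stage call for different schedules. When tadpoles are scored for swimming along with a rotating pattern, those that have eaten their fill are often too inactive to classify, and the working remedy is 24 hours without food. Someone used to that assay might be tempted to strike the meal from this plan.

Her animals, however, have to learn that red light goes with a shock. Fed tadpoles learn this task, and hungry ones fail to. Like the inactivity in the pattern test, that is a lesson of day-to-day practice and has no controlled result or demonstrated mechanism behind it. It still gives a clear direction here. Borrowing the fast could leave both groups failing to learn, which would say nothing about the value of a second eye.

Her routine is the right one. She should feed directly before training, keep the same amount of food in the arenas of both groups throughout, and start as planned.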